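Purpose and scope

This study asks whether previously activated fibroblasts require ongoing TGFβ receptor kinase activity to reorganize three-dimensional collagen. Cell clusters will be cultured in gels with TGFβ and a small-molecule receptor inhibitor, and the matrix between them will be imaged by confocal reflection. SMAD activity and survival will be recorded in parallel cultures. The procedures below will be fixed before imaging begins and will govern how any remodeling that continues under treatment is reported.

Rationale. The working dose will be selected against remodeling itself, because these inhibitors can produce a U-shaped response. LY2109761 can suppress remodeling at about 2 µM yet trigger it at 20 µM through MEK–ERK, even with no TGFβ added. SMAD remains off and the cells remain viable. One generous dose could thus pass the usual checks and hide the whole inhibitory effect.

Outcome. At 72 hours, we will average reflection through the stack in a fixed, cell-free region between clusters 900 µm apart. Analysis will proceed only if preactivated cells remodel clearly more with TGFβ in the gel than without it.

Treatments. The inhibitor will be applied at 0.25, 0.74, 2.2, 6.7 and 20 µM, and TGFβ will follow 90 minutes later. All wells will contain the same DMSO concentration, capped at 0.2%. If material is short, we will use about 2 and 5 µM. We will not presume that 10 µM lies below the rebound.

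Essential control. Each dose will also be given without TGFβ. Remodeling above vehicle in these wells will be attributed to the compound.

Calculation. Within each experiment, inhibition equals (T − D)/(T − C), where C is vehicle, T is TGFβ and D is TGFβ with inhibitor. Values will be plotted dose by dose. No monotonic model will be fitted across a reversal.

Dose selection. We will add a measurement of phospho-ERK normalized to total ERK. The primary result will use the lowest concentration that shuts off SMAD and reduces remodeling while increasing neither ERK activity nor death.

Interpretation. Remodeling at a high dose will not be called persistent activation or receptor independence until lower doses and inhibitor-only wells have been examined. We may then add nontoxic PD0325901 to test for a MEK requirement. Blocking MEK or ROCK also stops TGFβ-driven remodeling, so neither identifies the stimulus.

Limits. The guide concentrations derive from one culture system and will be re-established for each cell type, compound and feeding schedule. The ERK evidence comes from 2D culture with LY2109761 only. We will make no claim that MEK is sufficient or that the effect occurs in vivo.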